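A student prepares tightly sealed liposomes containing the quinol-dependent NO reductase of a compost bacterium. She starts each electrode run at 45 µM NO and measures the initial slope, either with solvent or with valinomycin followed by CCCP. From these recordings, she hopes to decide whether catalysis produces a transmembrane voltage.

**Why would equal slopes settle nothing?**

Valinomycin may inhibit the reductase itself, offsetting the acceleration from uncoupling even after CCCP arrives.

**How should she choose her additions?**

She should measure ionophore rate / solvent rate for each compound and the pair in detergent, where gradients are impossible. Fresh liposomes should then get just a protonophore scoring near 1.

**Which slopes should she compare?**

She should divide uncoupled by coupled slopes at a matched low NO level, such as 8 µM, because substrate inhibition at 45 µM can affect uncoupled vesicles most.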